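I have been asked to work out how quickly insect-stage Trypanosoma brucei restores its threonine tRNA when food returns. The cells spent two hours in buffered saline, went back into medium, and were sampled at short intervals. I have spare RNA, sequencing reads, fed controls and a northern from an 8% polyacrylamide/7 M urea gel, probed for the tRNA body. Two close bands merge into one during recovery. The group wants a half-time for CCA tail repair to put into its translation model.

The half-time depends on which band I call tailless. If I chose the lower one because it ought to be shorter, my curve would show tails being lost during recovery. For this tRNA on this gel, the CCA-less form runs above the intact one, despite lacking three nucleotides. Altered folding may be responsible, but that is unproven.

Before fitting anything, I will deacylate some starved RNA and treat it with CCA-adding enzyme, CTP and ATP. The upper band should drop to the mature position. It should survive deacylation alone, which excludes charging, and fail to bind leader or trailer probes, which excludes a precursor. Tailless reads should also decline as it fades.

If those checks agree, I will calculate f = upper / (upper + lower) at each time, leaving out the 3′ half near 37 nucleotides, which lingers after refeeding. The half-time is when f has fallen halfway from its starved value to the fed baseline. I will call it an apparent repair half-time, since turnover could also contribute.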